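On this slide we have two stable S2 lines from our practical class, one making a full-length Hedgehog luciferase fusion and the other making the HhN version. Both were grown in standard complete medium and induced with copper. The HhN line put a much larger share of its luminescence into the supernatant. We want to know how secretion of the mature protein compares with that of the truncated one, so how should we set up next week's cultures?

Feed both lines 1× water-dispersible cholesterol for five days beforehand, and keep it there during induction. Flies cannot make sterols, and Hedgehog spends one cholesterol molecule every time it matures by self-cleavage. Overexpress it, and complete medium may no longer suffice. Uncleaved protein stays inside, where your assay counts it as though it were mature protein held back. If that is happening, supplementation will increase full-length secretion without increasing HhN secretion. Keep some unsupplemented wells, and blot the lysates to see whether precursor gives way to the cleaved form.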